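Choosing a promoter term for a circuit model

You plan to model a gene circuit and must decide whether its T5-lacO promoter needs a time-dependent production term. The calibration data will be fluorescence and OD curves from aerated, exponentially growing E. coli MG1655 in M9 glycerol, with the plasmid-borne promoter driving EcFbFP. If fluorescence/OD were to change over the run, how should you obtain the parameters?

Most people would first fit a curve to the ratio. Here, that would build a reporter's behavior into the promoter model, because EcFbFP, like PpFbFP, gives falling fluorescence/OD in these cultures while YFP remains almost flat. Collect the calibration data with iLOV, which eliminates that fall. Run it beside nonexpressing cells and a YFP construct sharing its promoter, vector and host, all on one well-aerated plate. Subtract the nonexpressing cells' ratio in each channel. Fit the iLOV data once the reporters agree, and use a constant promoter term if both are flat.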